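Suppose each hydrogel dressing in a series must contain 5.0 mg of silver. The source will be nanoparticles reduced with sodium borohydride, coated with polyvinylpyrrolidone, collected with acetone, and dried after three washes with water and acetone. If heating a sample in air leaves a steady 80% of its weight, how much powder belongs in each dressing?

Write the powder mass as M = S + V + B, where S is silver, V is polymer and water lost on heating, and B is salt that stays. The residue fraction is r = (S + B)/M, so the silver fraction is f = r − B/M.

Using 5.0/0.80 = 6.25 mg assumes that B is zero. Yet silver powder made this way retains sodium borate through repeated washes, and heat dehydrates that salt without removing it. All you know is that f is at most 0.80.

Look for the salt by X-ray diffraction with Cu Kα radiation, matching peaks below silver's first, near 38° 2θ, to the borates tincalconite and borax. If they appear, try dialysis against plain water. It is not a proven cure, so rescan and watch for clumping or lost particles.

A clean pattern cannot give f either, since polymer and noncrystalline salt escape diffraction. Digest a weighed mass m of the final powder in nitric acid, dilute to volume v, and measure silver concentration c by atomic absorption. Then f = cv/m. Weigh 5.0 mg/f for each dressing.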